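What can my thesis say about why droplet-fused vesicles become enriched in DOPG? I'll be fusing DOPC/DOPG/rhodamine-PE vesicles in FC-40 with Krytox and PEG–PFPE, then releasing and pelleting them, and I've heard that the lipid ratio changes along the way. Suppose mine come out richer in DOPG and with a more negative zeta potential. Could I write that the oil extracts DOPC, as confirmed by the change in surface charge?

Best answer: That sentence claims more than those measurements could show. You can be firm about the effect itself. From an 84:15:1 mix, the finished vesicles retain DOPC and dye about a third as well as DOPG, which by calculation more than doubles the DOPG fraction. I would build the section in this order.

1. Establish the shift in your own material. Run the starting mix and finished vesicles by LC-MS/MS with EquiSPLASH at 0.05 μg/mL per lipid. Take each lipid's final standardized signal over its initial one, and normalize to DOPG to get r. Mention that the dye's estimate is rougher, as it has no matched standard.

2. Attribute the shift to the whole preparation. Emulsification, overnight release and centrifugation all lie between your two samples, so the comparison cannot single out any one of them.

3. Offer mechanisms as possibilities. DOPC and dye might enter the oil more readily than DOPG does. Alternatively, the spins might collect a DOPG-rich subset of vesicles. Either would give the same result in your analysis.

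4. Discuss zeta potential separately. A more negative value probably reflects the extra DOPG, but leftover anionic Krytox could produce it too. It cannot establish composition, and it says nothing about where the DOPC went.

5. If you need a particular ratio, you can try a correction without knowing the mechanism. Calculate starting fractions from targets tᵢ as xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), and keep the procedure fixed. This assumes constant retention, so call the batch a pilot and remeasure it. Include size and count, since lowering DOPG may reduce fusion and yield.

If your analysis shows the enrichment, report both the starting and finished ratios and write: "The complete preparation enriched the vesicles in DOPG. Possible explanations include preferential partitioning of the other lipids into the oil and selective recovery during centrifugation."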